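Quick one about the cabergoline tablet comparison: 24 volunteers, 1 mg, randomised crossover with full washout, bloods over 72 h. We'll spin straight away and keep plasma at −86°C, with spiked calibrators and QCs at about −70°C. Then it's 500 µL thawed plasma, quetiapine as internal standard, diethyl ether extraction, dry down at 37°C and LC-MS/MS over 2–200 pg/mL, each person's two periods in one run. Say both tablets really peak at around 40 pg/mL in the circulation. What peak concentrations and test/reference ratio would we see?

A true peak of 40 pg/mL supplies 20 pg per extraction and lies twentyfold above the lowest calibrator, comfortably within range.

The main question is whether freezing and thawing remove cabergoline. Prompt separation and deep freezing leave little opportunity for degradation, and a single thaw is unlikely to cause appreciable loss. The calibrators are also frozen, thawed, extracted and dried, so shared proportional losses are built into the calibration. Bias would require samples and calibrators to behave differently. Chemistry is extremely slow at both −70°C and −86°C, making that temperature gap unimportant over an ordinary study.

Quetiapine may not track cabergoline perfectly through extraction and ionisation. However, plasma calibration corrects the average difference, and running each person's two periods together largely cancels individual and batch effects. Both tablets deliver the same molecule, so there is no evident route to a formulation-specific error.

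Measured peaks should therefore average about 40 pg/mL for both tablets, with a test/reference geometric mean ratio near 1.00. Individual peaks will scatter, and discrete sampling may miss the exact maximum slightly, but no material downward bias from storage or handling is expected.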